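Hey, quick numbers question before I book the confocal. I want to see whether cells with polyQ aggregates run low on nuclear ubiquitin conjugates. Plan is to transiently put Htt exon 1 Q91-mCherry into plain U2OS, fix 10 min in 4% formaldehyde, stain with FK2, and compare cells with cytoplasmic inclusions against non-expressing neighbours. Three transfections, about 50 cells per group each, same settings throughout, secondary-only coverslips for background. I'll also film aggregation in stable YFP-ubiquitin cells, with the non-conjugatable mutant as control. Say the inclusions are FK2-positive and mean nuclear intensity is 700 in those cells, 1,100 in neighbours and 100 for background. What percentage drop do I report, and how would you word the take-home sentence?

Subtract the background from both groups first. That leaves 600 in cells with inclusions and 1,000 in their neighbours, so the drop is (1,000 − 600)/1,000, or 40%. The raw values would understate it at 36%. Do that calculation separately for each transfection and give the mean and spread with n = 3.

FK2 recognises mono- and polyubiquitinated proteins but not free ubiquitin, so "ubiquitin conjugates" is the right term for what you're measuring. Using neighbours also means both groups share the same fixation and staining.

The neighbours do lack mCherry, so could the tag be what draws ubiquitin away? It would have to be a substantial ubiquitin sink in its own right. But mCherry is a largely soluble monomer, the Q91 tract is what drives these inclusions, and huntingtin inclusions are ubiquitin-positive without any fluorescent tag. It's an implausible source of a 40% nuclear loss and doesn't change the reading. Your movies will add the timing, showing whether nuclear ubiquitin falls as the inclusion accumulates it, and the mutant will test whether that redistribution needs conjugation.

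Report a 40% drop, worded like this: "In U2OS cells with cytoplasmic Htt exon 1 Q91-mCherry inclusions, ubiquitin conjugates accumulated at the inclusions and background-corrected nuclear FK2 intensity was 40% lower than in non-expressing neighbours, consistent with the aggregates sequestering ubiquitin at the expense of the nucleus."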